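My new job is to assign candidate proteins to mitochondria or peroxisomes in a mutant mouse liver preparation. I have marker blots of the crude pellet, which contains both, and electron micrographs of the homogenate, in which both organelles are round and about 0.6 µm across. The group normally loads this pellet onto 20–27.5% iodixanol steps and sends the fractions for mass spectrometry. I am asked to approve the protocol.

Could I skip the gradient? In gently lysed cultured cells, closely spaced pelleting steps can resolve this pair better than 8–18% iodixanol, probably because mitochondria are larger and sedimentation depends on diameter squared. Here the diameters match, leaving no size advantage to exploit. Sorting by density makes sense, and these denser steps suit liver. I'll run them as usual, expect peroxisomes below mitochondria, and match normalised candidate profiles to markers. Iodixanol doesn't perform alike in every laboratory, so I'll blot each fraction for both organelles before submitting samples.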